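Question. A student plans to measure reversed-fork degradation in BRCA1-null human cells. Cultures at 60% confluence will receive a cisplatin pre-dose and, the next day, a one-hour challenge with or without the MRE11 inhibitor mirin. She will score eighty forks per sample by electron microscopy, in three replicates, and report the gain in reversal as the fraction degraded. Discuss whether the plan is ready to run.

Model answer. The design defines a process by what a single blocker changes. If the blocker also alters something else that shapes the readout, both effects are assigned to that process. In neurons, for example, blocking N-type calcium channels also widens the voltage spike, admitting calcium through other channels and obscuring the blocked channels' share.

Here the pre-dose promotes PRIMPOL repriming, an alternative to reversal that leaves gaps on which MRE11 also acts. The student could therefore overestimate both how many forks reverse and how many are destroyed.

The plan is incomplete. Mirin lowers the frequency of detectable gaps and possibly reroutes forks into reversal, so rescue cannot distinguish degradation from infrequent formation. She should label matched cultures with IdU for 20 minutes, then CldU plus cisplatin for 60, and measure IdU tracts on two-color fibers, using the challenge alone as a positive control. She should also score gaps throughout, and reversal without mirin in isogenic BRCA1-proficient cells, with and without pre-dosing. Mirin-sensitive shortening supports degradation. Intact tracts, more gaps and lower reversal in the proficient cells support suppressed formation.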